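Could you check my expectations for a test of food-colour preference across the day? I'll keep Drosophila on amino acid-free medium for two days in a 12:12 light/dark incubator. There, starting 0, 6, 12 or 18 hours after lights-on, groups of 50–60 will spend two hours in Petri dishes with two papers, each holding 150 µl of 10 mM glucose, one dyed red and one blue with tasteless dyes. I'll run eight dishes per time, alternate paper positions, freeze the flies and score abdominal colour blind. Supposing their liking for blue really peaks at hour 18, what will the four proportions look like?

The two-dye feeding assay was developed for foods that differ in taste. The dyes simply record what was eaten, so it works perfectly well in darkness. It relies on the flies being able to tell the foods apart, and your papers carry identical glucose and tasteless dyes, leaving appearance as the only cue.

That cue needs light. In your incubator, the tests at hours 0 to 2 and 6 to 8 are lit, but those at 12 to 14 and 18 to 20 fall entirely in darkness. Flies can still find sugar by contact and will still have coloured abdomens, but they cannot see which colour they are eating. This removes the whole visual preference at the very time you expect its peak, and alternating the papers won't reveal the problem.

A lesser concern is that 10 mM glucose is a weak stimulus, especially at night and if your amino acid-free medium supplies plenty of sugar. That could leave many flies unscorable, though it would mainly cost precision without favouring either colour. Record the fraction that feeds, and raise the glucose equally on both papers if it is low.

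Even if liking for blue truly peaks at hour 18, expect the blue proportion among fed flies, counting mixed abdomens as half, to be about 0.5 at both hours 12 and 18. Hours 0 and 6 will show whatever daytime preference exists, which your premise doesn't fix. If blue is favoured then, you will see an apparent daytime peak. If it is avoided, you will see a rise to indifference at night. To detect the real peak, run every two-hour test under identical illumination, using separate flies each time. Since light at night can arouse flies and shift the clock, confirm the pattern with shorter lit tests on entrained flies taken from their first day of constant darkness.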